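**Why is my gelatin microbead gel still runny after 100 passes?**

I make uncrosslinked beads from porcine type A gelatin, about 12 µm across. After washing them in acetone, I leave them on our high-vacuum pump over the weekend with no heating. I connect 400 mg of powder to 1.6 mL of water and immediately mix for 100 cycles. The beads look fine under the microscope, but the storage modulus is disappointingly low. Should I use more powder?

**Best answer:** Pumping to constant mass is the standard way to remove solvent, but it tells you nothing about how readily the powder will wet. High vacuum slows water uptake by these beads even when they are never warmed. Your mixing lasts only a couple of minutes, and much of it probably happens before the surfaces are hydrated enough to adhere.

Keep your concentration for now. Let three portions stand in their water for 60 minutes before mixing, and mix another three immediately. Use the same batch and cycle count, and purge the air, since a large air pocket can raise the modulus roughly tenfold. If standing restores stiffness, hydration was the bottleneck, and you should keep that hour for the rest of the jar.

For powder that works straight away, spread the next batch thinly with good ventilation for 24 hours at 25 °C, atmospheric pressure and about 25% relative humidity. Seal it at stable mass and skip the pump entirely. The molecular cause is unknown and gentler vacuum is untested, so check each batch: a 20 µL water drop should sink in within about a second.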